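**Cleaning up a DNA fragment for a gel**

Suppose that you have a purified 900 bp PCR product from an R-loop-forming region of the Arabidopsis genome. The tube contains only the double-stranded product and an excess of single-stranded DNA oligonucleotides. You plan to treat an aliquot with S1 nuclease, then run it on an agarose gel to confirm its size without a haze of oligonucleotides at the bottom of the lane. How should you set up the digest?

Use S1 in the ordinary way.

The choice of single-strand nuclease does matter when genomic DNA is being fragmented to map R-loops by strand-specific S9.6 immunoprecipitation and sequencing. With Arabidopsis DNA digested overnight at 37 °C with 5 U per 100 µl, mung bean nuclease gives maps close to those made with restriction enzymes, while S1 gives much poorer agreement. That experiment depends on recovering RNA:DNA hybrids.

Your tube contains no RNA. Although the sequence forms an R-loop in the plant, its PCR copy is plain duplex DNA, with no hybrid to recover or map. The enzyme need only degrade free single strands and leave a duplex that can be sized, which is a standard job for S1.

1. Set aside some untreated sample to run alongside the digest.
2. Put up to 1 µg of DNA into the supplied S1 buffer at its working concentration. This buffer provides the acidic pH and zinc that the enzyme needs, along with salt to stabilize the duplex. Avoid carrying in much EDTA, which binds zinc.
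3. Add the amount of S1 that the supplier recommends for removing single-stranded DNA, and incubate for the specified time at the specified temperature. A large excess of enzyme or a prolonged incubation can damage duplex DNA too.
4. Stop the reaction with EDTA as directed, and place the tube on ice.
5. Purify the DNA on a spin column or by ethanol precipitation, so that salt does not distort its migration.
6. Add loading dye, and run the treated and untreated samples beside a ladder on a 1.5% agarose gel.
7. Stain and image the gel. Look for a band at 900 bp in both lanes, with less fast-running material in the treated one.

Go ahead with the S1 digest as planned.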